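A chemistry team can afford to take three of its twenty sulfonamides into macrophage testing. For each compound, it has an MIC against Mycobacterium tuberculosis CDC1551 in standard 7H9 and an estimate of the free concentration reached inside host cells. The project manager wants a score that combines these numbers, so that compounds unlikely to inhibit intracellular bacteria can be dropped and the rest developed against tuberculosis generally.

Define the score as S = C/M, where C is the free intracellular concentration and M is the MIC under intracellular conditions. Substituting the existing MIC assumes that folate metabolism is the same in broth and host.

For CDC1551, that assumption is unsafe. Its MetH is defective, so methylfolate recycling depends on MetE. Vitamin B12, missing from 7H9 but apparently available in macrophages, represses MetE and strands folate in its methylated form. Sulfonamides then work at much lower concentrations.

Let R = MIC without B12 / MIC with B12. The better estimate is then S = R × C / MIC without B12. Because R can reach tens or more, omitting it could eliminate active compounds.

Measure each compound unsupplemented, with cyanocobalamin titrated from 1 µM to a stable MIC, and with that B12 level plus 1 mM methionine. Require growth in every drug-free control. A shift remaining with methionine argues against mere starvation.

Repeat this with MetH-intact H37Rv, where R should be near one. Since the goal is broad activity, rank compounds by the lower of their two strain scores with B12. These scores still need macrophage confirmation and do not establish clinical efficacy.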